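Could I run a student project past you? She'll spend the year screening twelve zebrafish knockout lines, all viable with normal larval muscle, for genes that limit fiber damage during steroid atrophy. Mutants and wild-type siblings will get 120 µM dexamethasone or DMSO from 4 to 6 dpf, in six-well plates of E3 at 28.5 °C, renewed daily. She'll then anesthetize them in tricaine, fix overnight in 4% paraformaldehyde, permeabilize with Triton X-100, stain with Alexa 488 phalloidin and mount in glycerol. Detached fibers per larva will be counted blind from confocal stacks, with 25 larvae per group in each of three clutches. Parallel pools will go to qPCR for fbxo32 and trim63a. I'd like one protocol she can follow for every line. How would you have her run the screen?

Consider what a muscle fiber experiences during those two days. Dexamethasone promotes protein breakdown, so the fiber may become thinner and its attachments weaker. Detachment, though, generally requires force across the myotendinous junction. A larva in a quiet well swims in brief, gentle bouts, and steroid treatment may reduce that activity. It is then relaxed in tricaine and fixed. At no point is the muscle deliberately loaded, so a fragile fiber could look just as well attached as a healthy one.

That matters particularly because all twelve lines have normal larval muscle. Any defect is likely to be latent, and she could spend the year counting almost no detachments in every group. Induction of fbxo32 and trim63a would show that the steroid worked, but not that the assay could reveal fragility. Differences in spontaneous swimming could also make an active line look more vulnerable than a sluggish one.

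The other steps concern me less. The dexamethasone dose is high but within its approximate aqueous solubility, and daily renewal should maintain exposure. Larvae still have some yolk over this period, and their nutritional state is shared with the controls. Phalloidin is small enough to penetrate adequately permeabilized larvae and shows retracted fibers clearly. Tricaine also limits contraction artifacts at fixation, so I would keep it.

I would add one standardized mechanical challenge at 6 dpf for every group, just before final anesthesia and prompt fixation. Brief electrical stimulation with fixed settings is my preference, because it depends less on willingness to swim than viscous methylcellulose does. Before starting the lines, have her calibrate it on wild types with and without dexamethasone, choosing a setting that leaves vehicle controls largely intact but gives modest, countable damage after steroid. She can then lock that protocol and look for mutants in which steroid adds more damage than it does in siblings. I am fairly confident the unchallenged screen risks false negatives, though less sure which settings will give the best separation.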